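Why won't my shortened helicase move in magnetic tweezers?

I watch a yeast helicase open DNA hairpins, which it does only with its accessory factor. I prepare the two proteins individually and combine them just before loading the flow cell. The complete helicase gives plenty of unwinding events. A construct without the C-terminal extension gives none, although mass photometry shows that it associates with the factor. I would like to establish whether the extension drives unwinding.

Best answer: Most people would first add more factor, record for longer and recheck the complete helicase. None of that addresses damage done during expression. Some partners seem to keep their enzyme from aggregating. An intact enzyme may recover when its extension draws the partner in, while a clipped one stays dead even with partner bound.

Make the short helicase and the factor in the same cells, using compatible plasmids, and do likewise for the complete one. Purify through an N-terminal helicase tag, keep the unaggregated size-exclusion peak and quantify both chains. Record at matched helicase concentration, force and ATP, raising free factor until event frequency stops climbing, since complexes can separate at single-molecule dilutions. Also run factor alone and a co-expressed ATPase-dead mutant.

Score the short construct against the complete one within each preparation route. If it unwinds only after co-expression, the motor works without the extension. If a clean co-expressed complex is also silent, a real requirement becomes likely. Evidence for this kind of rescue is thin, so let your own comparison decide.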